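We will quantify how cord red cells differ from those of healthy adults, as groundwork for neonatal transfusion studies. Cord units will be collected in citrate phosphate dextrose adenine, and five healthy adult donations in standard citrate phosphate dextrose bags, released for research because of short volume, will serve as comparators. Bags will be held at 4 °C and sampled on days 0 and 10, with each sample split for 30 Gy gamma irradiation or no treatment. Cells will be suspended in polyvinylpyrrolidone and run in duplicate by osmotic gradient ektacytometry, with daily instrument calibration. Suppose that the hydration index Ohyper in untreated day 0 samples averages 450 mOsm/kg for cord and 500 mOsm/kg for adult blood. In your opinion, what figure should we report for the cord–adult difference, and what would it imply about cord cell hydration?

Ohyper is the osmolality on the hypertonic limb at which elongation falls to half its maximum. It largely reflects internal viscosity, so cells with less water relative to their haemoglobin reach it at a lower osmolality.

Could bag collection have shifted the adult baseline? Short-volume units contain proportionally more acidic anticoagulant, but the resulting water shifts largely reverse when cells are heavily diluted in buffered polyvinylpyrrolidone. Lasting changes in cation content or membrane area develop over days to weeks of cold storage, and these are day 0 samples. The cord cells also sit in a very similar citrate solution, commonly at an equal or higher anticoagulant ratio. Collection is therefore an unlikely explanation for a gap this large.

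Report cord Ohyper as 50 mOsm/kg lower than adult Ohyper (450 versus 500, or 10% lower) in untreated day 0 units, with a confidence interval calculated across donors after averaging duplicates. This implies that cord cells are, on average, less hydrated than adult cells and lose deformability sooner under hypertonic stress.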